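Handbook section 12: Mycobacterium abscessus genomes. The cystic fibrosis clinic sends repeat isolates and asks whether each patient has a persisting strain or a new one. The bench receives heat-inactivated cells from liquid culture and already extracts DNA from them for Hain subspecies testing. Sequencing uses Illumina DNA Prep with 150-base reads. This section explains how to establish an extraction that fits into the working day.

The usual approach is to spend over eight hours on CTAB, ruling out the Hain GenoLyse kit because alkali denatures the DNA that tagmentation needs double-stranded. That argument predicts a failure that need not occur. With tuberculosis cultures, precipitated and bead-cleaned GenoLyse extracts can give comparable mapping and depth. The evidence is slight and does not cover M. abscessus, so begin with a pilot.

1. Choose individual isolates, including low-yield ones, and reserve cells for CTAB, so that each has its own benchmark.
2. Wash the inactivated cells with saline and treat with DNase, because foreign DNA wastes reads.
3. Lyse according to the GenoLyse instructions, lengthening the 95°C step to ten minutes. Remove debris at 21,000 × g for ten minutes.
4. Add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to 190 µL of supernatant. Keep at −20°C for one hour and centrifuge at 4°C for ten minutes to concentrate the DNA.
5. Rinse with 70% ethanol, dry, and take up in 20 µL of water. Clean with 20 µL of AMPure XP beads. Do not skip purification, as crude lysate cannot be assumed to work.
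6. Screen by PCR for a roughly 600 bp mycobacterial target. Yield and absorbance can mislead: extracts with poor A260/230 ratios often sequence, whereas high-yield Xpert buffer extracts fail. PCR flags that failure. Never substitute Xpert buffer.
7. Prepare libraries and check concentration and fragment size, since a positive PCR is no guarantee.
8. Allocate reads using maximum mean depth = reads × read length × mapped fraction ÷ 5.1 million bases. Four million reads at an assumed 80% mapping give 94× before losses.
9. Adopt the kit if mapping and median depth hold up against CTAB. Repeat this check for any new lysis reagent, because compatibility does not transfer.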